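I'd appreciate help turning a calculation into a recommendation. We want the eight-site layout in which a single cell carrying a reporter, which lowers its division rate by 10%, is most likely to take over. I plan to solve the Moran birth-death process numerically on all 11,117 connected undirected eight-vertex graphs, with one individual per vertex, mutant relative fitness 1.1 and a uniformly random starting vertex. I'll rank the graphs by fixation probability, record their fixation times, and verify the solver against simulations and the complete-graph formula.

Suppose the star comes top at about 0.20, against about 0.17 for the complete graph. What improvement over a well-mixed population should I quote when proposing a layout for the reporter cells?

On its face, 0.20 against 0.17 is a gain of three percentage points, or about 18% in relative terms. That would be the right comparison for a mutant that divides 10% faster than its neighbours.

Your reporter cells divide 10% more slowly, however, so their relative fitness is 0.9, and you have specified 1.1. Would the ranking survive that change? If you were only swapping one small advantage for another, I would expect a broadly similar order. Here you cross neutrality. At a fitness of 1, every graph gives a fixation probability of 1/8 from a uniformly random start. The star does well above that point because it amplifies selection, and the same amplification makes it better at eliminating a disadvantaged cell.

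The complete-graph formula, (1 − 1/r)/(1 − 1/r^8), gives about 0.084 at r = 0.9. The star gives roughly 0.066, so it would make takeover about a fifth less likely than in a well-mixed population. Your solver checks would not reveal this, because the simulations and formula would all agree on the answer for the wrong fitness.

Rerun the enumeration at r = 0.9, or at the measured ratio of division rates, and recompute the fixation times too. Look for the best layout among graphs that weaken selection and keep the probability nearer the neutral 0.125. Simply reversing the old list is unreliable, since graphs can change order as fitness changes. Then quote the new winner against the 0.084 baseline, as a prediction for birth-death updating with random placement.

The 18% improvement does not apply to your reporter and should not be quoted. For these cells, the star is worse than a well-mixed population.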